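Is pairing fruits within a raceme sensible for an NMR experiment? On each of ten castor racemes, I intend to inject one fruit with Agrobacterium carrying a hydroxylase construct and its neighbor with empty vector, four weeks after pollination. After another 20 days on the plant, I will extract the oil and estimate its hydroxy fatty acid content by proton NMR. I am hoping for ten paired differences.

Pairing is reasonable, but fruits injected that young will almost all abort before you collect them. Wait until roughly day 40, when seeds cope better and oil production peaks. Use dilute bacteria and a second puncture as a vent, and still expect only about two in five to last. If losses are independent, just 0.4 × 0.4 = 0.16 of pairs remain complete, so inject several fruits per treatment on each raceme and compare their means. The best age is only loosely established, so follow a small batch through all 20 days first.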